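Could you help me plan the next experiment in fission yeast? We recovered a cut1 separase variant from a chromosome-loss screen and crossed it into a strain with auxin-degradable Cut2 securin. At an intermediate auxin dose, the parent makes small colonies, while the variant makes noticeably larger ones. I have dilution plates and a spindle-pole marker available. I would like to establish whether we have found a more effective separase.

Larger colonies could equally mean a weaker enzyme. In budding yeast, incomplete securin removal can leave separase active but insufficiently inhibited, so lowering its activity restores growth. That evidence is narrow and may not transfer to Cut2, which Cut1 also needs for its function.

First, establish what more Cut1 does. Integrate one additional wild-type cut1 copy under its own promoter into the degron parent, and make a matched empty-vector integrant. Spot both beside your variant, with and without your intermediate auxin dose, at one temperature. Blot for remaining Cut2.

Should the additional copy shrink colonies, excess activity is the problem and your variant is probably less active. Should it enlarge them, your proposal becomes reasonable. An unchanged colony size leaves the question open.

Next, supply the variant as the additional copy. Where excess activity limits growth, a weak variant should do less damage than added wild type.

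Finally, film the poles. A weaker separase should reduce premature elongation. Set timing thresholds from your own untreated fission yeast cells.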